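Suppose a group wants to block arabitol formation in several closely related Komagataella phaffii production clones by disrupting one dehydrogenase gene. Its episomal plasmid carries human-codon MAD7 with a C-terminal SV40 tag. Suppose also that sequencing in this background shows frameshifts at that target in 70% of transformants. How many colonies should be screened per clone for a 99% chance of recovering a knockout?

Most people would keep the plasmid and calculate a sample size from its known rate. Each independent transformant either carries a frameshift, with probability p, or does not. The chance that n colonies all lack one is (1 − p)^n. Requiring this to be at most 0.01 gives

n ≥ ln(0.01) / ln(1 − p).

The construct deserves attention when p is small. That commonly happens with SV40-tagged, human-codon MAD7 at GUT1 in this yeast, where disruption averages a few percent and the formula demands a hundred colonies or so. Changing to the Set7 nuclear localization signal takes that rate past half.

Here, however, p is 0.70, and it describes sequenced frameshifts made by this plasmid at the intended target. Another signal has little editing left to recover, and even a perfect construct would save only three colonies per clone. The ordinary calculation stands: n ≥ 3.8, and four colonies leave a failure probability of 0.3^4, or about 0.8%.

Keep the SV40 plasmid and sequence four transformants from each production clone.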